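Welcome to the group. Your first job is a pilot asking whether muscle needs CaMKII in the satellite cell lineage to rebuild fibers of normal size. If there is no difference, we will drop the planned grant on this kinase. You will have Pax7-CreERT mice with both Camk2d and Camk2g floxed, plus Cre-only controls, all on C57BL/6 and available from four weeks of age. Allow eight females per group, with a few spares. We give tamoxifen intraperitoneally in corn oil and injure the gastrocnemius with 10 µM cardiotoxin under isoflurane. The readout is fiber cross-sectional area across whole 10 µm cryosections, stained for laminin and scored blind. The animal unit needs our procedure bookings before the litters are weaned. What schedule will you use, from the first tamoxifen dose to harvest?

The conventional schedule would be five daily tamoxifen doses, a washout of a week or two, one injury and harvest about 14 days later. Because a negative result will end the grant, the important issue is whether that schedule could give normal fibers even if the kinase matters.

Compensation between the main muscle isoforms is largely addressed by deleting both Camk2d and Camk2g. Effects of tamoxifen and the Cre allele are covered by dosing the controls identically. Juvenile growth could complicate fiber measurements, but delaying injury until adulthood deals with that.

The harder problem is that deleting a gene does not remove existing protein. Satellite cells are increasingly quiescent after four weeks of age, so there is little dilution by division, and the lifetime of CaMKII in these cells is not given. Residual kinase could therefore support the early part of a first regeneration. Surviving fiber segments also contain unrecombined nuclei and could supply kinase to the fibers being repaired. A longer wait helps only if turnover is sufficient, and demonstrating DNA recombination would resolve neither concern.

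A first round of regeneration addresses both. It forces satellite cells to divide, diluting inherited protein, and rebuilds fibers with recombined nuclei. A second injury then tests a much more thoroughly depleted lineage. Repeated injury can itself alter fiber size, but the controls share that history. A deficit could also reflect impaired self-renewal, yet that would still be a requirement within the lineage. Residual kinase is only a risk, but two extra months cost little compared with wrongly abandoning the project, so the repeat injury can be recommended with reasonable confidence.

Both groups should be booked for five daily tamoxifen doses starting at four weeks of age (days 0 to 4), at a typical 75 mg/kg. The first cardiotoxin injury follows at 12 weeks (day 56), the second in the same gastrocnemius at 20 weeks (day 112), and harvest 14 days later (day 126). The spares should follow the same schedule until day 112 and then supply sorted satellite cells to confirm loss of CaMKII protein before any negative result is accepted.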